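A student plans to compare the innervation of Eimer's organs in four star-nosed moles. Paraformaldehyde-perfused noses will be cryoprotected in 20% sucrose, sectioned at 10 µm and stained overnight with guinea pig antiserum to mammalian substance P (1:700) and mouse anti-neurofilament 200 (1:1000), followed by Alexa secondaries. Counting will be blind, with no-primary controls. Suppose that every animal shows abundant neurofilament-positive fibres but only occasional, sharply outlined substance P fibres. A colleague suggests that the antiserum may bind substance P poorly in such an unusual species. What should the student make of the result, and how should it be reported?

I first ask what would have to differ in this mole for the antiserum to miss its target. Substance P is only eleven amino acids long, and its sequence is essentially invariant across mammals. Many antisera recognise the amidated C-terminal end, which is also needed for receptor activation and so is especially constrained. The star is an unusual piece of anatomy, but that gives me no reason to expect an unusual peptide. The occasional sharply outlined fibres also suggest that the antiserum works in this tissue. To turn abundant fibres into rare ones, poor binding would have to hide most of them while leaving a few crisp in all four animals. That seems unlikely.

Could processing have lost the peptide or kept the antibody out? Paraformaldehyde perfusion and sucrose cryoprotection are standard for retaining neuropeptides, and an overnight incubation should readily penetrate 10 µm. Thin sections will cut fine fibres into short profiles, so I would treat counts as profiles per organ or area, but that should not make a rich innervation look sparse. No-primary controls only check the secondary antibodies and background. A section of the same animals' spinal dorsal horn or trigeminal nucleus would be a convenient positive control, though I would expect it to stain well.

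I would therefore take the result at face value: Eimer's organs are richly supplied by neurofilament 200-positive fibres and sparsely supplied by substance P-immunoreactive fibres, consistent with a specialisation for touch. The student should report each marker's counts and locations for each animal, show representative images, and note that the peptide's conservation makes poor cross-reactivity improbable. The wording should stay with substance P fibres, because some nociceptors lack this peptide and the staining does not measure pain sensitivity.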